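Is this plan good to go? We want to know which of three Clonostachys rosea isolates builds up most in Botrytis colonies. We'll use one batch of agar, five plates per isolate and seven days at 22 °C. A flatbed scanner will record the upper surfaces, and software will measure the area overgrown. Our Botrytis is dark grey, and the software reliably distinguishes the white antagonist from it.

Best answer: Confusing the two fungi would be most people's worry, but your colour contrast deals with that.

I'd question using an outside view to measure buildup in a thick structure. Growth that goes downward or becomes denser adds little to the visible patch. Trichoderma does both in other fungi's colonies, so its coverage can mask strain differences. For Clonostachys this is only a suspicion, but if it holds, your scans could undervalue the isolate that builds up most.

Check before trusting the ranking. Section spare plates vertically through the contact zone to look for buried growth. After scanning the main plates, harvest each whole Botrytis colony, including its overgrowth and underside. Weigh, homogenize and extract a weighed portion. Run absolute qPCR with Clonostachys-specific primers for a target of equal copy number in all three isolates, and scale to copies per colony. If coverage is adequate, it should track those totals. If they disagree, rank by copies.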